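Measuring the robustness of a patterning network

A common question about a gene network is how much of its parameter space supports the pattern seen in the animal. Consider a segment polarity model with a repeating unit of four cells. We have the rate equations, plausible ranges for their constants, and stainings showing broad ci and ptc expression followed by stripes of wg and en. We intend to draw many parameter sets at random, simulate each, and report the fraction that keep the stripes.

That fraction depends strongly on where each simulation begins. It is tempting to seed the stripes and set everything else to zero, but the embryo already contains ci, ptc and their products. In an empty model cell, WG can switch on en before the repressor CN accumulates. Because the network is multistable, the error can persist even with parameters capable of holding the correct pattern.

Construct a fresh starting state for every parameter set.

1. List the species already present: ci, CI, CN, ptc and PTC.
2. Write their equations for one cell with EN and HH at zero, set all five derivatives to zero, and solve with a root finder. Try several guesses to check uniqueness. The subnetwork can oscillate, so the endpoint of an integration is unreliable.
3. Give these values to every cell outside the en stripe, including wg cells. Use zero in en cells, where EN represses ci.
4. In each repeat, set wg and WG to their scaled maximum of 1 in one cell, and en and EN to 1 in its posterior neighbor. Leave the rest, including hh, at zero.
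5. If desired, replace the WG pools with their transport and decay steady state, holding wg at 1 in its stripe. This usually adds little.

Next, compare steady levels with the half-maximal constants K. Intracellular WG must exceed K for wg autoactivation in the wg cell and stay below it next door, counting imported WG. Extracellular WG reaching the en cell must exceed K for en activation. CN in cells lacking EN must exceed K for en repression. If many sets pass but fail in simulation, suspect the start.

An empty background can lower the success fraction roughly sixfold. That size rests on one model, so run both starts on identical sets and report both. Steady state only approximates early expression, and beginning nearer the target makes the task easier. Never preload species that are truly absent or whose induction you are testing.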